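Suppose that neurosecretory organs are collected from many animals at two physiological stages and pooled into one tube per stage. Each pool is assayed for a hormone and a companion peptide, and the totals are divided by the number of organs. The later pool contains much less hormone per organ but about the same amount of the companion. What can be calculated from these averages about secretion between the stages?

A pool can mix two kinds of organ. Whole ones contribute an amount H, while those missing a hormone-rich region contribute only kH. If a proportion p is incomplete, then:

Mean content = (1 − p)H + pkH = H[1 − p(1 − k)].

A lower mean can thus reflect either smaller H or larger p, and one reading cannot separate them.

For ETH in crab pericardial organs, k can be around 0.05, because the hormone is concentrated on the easily lost anterior and posterior bars. Fragility at the molt pushes p upward. As p goes from zero to one, the mean falls by about 95% with H constant. For a peptide spread throughout, such as CCAP, k remains high and the mean hardly responds. Only a companion located with the hormone would share its k.

The remedy is to set p to zero. Locate the hormone by immunolabeling, examine each organ before pooling, and include only complete ones, recording rejections by stage. Then 1 − after/before estimates depletion, and timed hemolymph samples can test secretion. Pools with unknown p support only a statement of amounts recovered, with tissue loss named as a possible explanation.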